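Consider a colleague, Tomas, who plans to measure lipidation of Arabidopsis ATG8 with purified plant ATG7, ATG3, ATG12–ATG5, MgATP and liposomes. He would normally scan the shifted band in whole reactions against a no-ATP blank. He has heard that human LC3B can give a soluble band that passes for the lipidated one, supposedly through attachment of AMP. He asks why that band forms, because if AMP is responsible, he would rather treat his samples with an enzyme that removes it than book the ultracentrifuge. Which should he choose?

What is known is what the band requires. In human TECPR1 reactions it needs ATG7 and ATP, and it forms without ATG3 or liposomes. AMPylation is a possible explanation with no direct demonstration, and the plant proteins may or may not behave alike. Tomas should not base his assay on removing AMP, since a band that survived treatment could still be unlipidated.

His usual blank won't settle matters either, because withholding ATP prevents both fast products. He should add a reaction without ATG3 and run it whole, beside the complete and no-ATP reactions, at his longest time point. If it shows nothing appreciable at the lipidated position beyond the blank, he can scan as usual.

If an extra band does sit there, spinning is the first thing to try, as it doesn't depend on identifying the modification. He should sediment the liposomes before adding sample buffer and load matching proportions of pellet and supernatant. He should then report the fast pellet band as a percentage of all ATG8 in both, minus the no-ATG3 figure.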